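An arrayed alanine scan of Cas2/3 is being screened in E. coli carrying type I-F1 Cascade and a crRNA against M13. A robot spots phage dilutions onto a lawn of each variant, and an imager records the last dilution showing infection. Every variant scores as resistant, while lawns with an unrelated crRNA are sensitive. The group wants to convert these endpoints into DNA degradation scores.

An endpoint reflects the phage that escape both binding and degradation. Cascade binding can stop M13 unaided, so endpoints can stay unchanged even when Cas2/3 is dead. A degradation score therefore needs a target that binding only partly suppresses, such as a multicopy plasmid bearing the protospacer and PAM.

Transform each strain with that plasmid and separately with a non-target plasmid, under induction and selection, in three independent experiments. Calculate I = non-target ÷ target colonies per microgram. Include a strain lacking Cas2/3, and credit a variant only when I(variant) ÷ I(Cascade alone) exceeds one beyond replicate scatter.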